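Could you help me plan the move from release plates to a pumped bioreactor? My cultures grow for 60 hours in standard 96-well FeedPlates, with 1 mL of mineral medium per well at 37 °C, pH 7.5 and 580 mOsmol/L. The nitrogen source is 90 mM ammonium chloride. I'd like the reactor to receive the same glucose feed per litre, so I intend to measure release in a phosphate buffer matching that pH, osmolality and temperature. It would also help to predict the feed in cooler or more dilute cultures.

Replace that buffer with your actual medium, ammonium chloride included, and leave out only the cells. In standard plates, ammonium cuts measurable glucose delivery by about half, and the effect is essentially complete by 20 mM. Your buffer would lead you to set the pump about twice too high. A reaction between ammonia and glucose in the matrix may be responsible, although the products and their value to cells remain unestablished.

Sample across all 60 hours, using three separate wells each time. Weigh to account for evaporation when converting concentrations to masses.

Next, fit m = v × t + m0, with glucose mass m, rate v and time t. Leave the intercept m0 free, because it represents the initial burst, and exclude saturating values above about 13 mg. Under your conditions, expect roughly 0.09 mg/h and an intercept near 0.9 mg. That slope corresponds to about 0.09 g per litre per hour, but set the pump from your own fit. The pump needs no ammonium adjustment.

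For the other cultures, change one factor at a time. Cooling should slow release, while lower osmolality should speed it up. Include ammonium if dilution takes it below about 20 mM, and pH if it may leave the range of 6.5 to 8.

Multiply the effects using m = v_ref × Π(v_i / v_ref) × t + m0, where v_ref is your baseline rate and each v_i comes from a single change. Check a few combinations you did not fit, looking for errors within the 10% variation allowed between wells. Acidic media without ammonium, complex media and other silicone formulations need their own measurements.

Finally, verify that the cultures are glucose limited. Once the batch phase ends, residual glucose should be close to zero and oxygen transfer should settle on a low plateau.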